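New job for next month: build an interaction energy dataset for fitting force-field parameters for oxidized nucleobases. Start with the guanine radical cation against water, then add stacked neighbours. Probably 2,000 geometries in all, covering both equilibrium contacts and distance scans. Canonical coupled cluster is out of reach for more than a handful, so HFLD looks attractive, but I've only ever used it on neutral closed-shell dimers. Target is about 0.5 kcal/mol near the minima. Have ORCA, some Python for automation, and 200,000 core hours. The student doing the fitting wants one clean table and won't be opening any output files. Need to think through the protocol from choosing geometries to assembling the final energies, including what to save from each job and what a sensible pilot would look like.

I'd use HFLD only where a pilot shows it meets 0.5 kcal/mol. It adds dispersion to Hartree–Fock but leaves electrostatics and induction essentially uncorrelated, which matters for a cation. With 100 core hours per geometry, DLPNO-CCSD(T1) may be affordable for the whole water set.

- I'll optimize contacts with ωB97X-D3/def2-TZVP, then freeze the monomers to match the force field. About 1,200 water and 800 stacked geometries would cover scans from 0.85 to 2 times the equilibrium separation, plus angular displacements.
- The pilot gets 40 geometries and 20,000 core hours, spanning donor and acceptor sites, compressed contacts and stacks. I'll compare HFLD/aug-cc-pVTZ with counterpoise-corrected, TightPNO DLPNO-CCSD(T1) extrapolated from triple and quadruple zeta, anchored by three small-basis canonical water calculations. Stacks may need an MP2 or DFT estimate of the basis correction.
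- Open-shell HFLD needs a restricted determinant only for dispersion. I'll use quasi-restricted orbitals (QROs) for that and take the reference energies from UHF, since QRO or ROHF energies can use up your whole error allowance for aromatic radical cations with water. I'll freeze the ORCA version and make sure the parser never mixes these energies.
- Strong spin contamination can reverse that preference, so I'll check ⟨S²⟩ for the dimer and the cation. Roughly 0.2 above the ideal 0.75 is a warning to compare all three references with coupled cluster in the pilot before fixing one convention.
- By default, each interaction energy is the dimer UHF energy minus both monomer UHF energies in the dimer basis, plus the interfragment dispersion. I'll check several by hand.
- Fragment spin populations must show the hole staying on the intended guanine. Stacked guanines can share it, which neither HFLD nor a fixed-charge model describes well, so those points need separate treatment.
- Every job keeps its input, output, coordinates, energy components (UHF and QRO separately), ⟨S²⟩, populations and timing, with orbitals retained for pilot and flagged jobs.

If HFLD misses the target for a contact class, I'll use DLPNO-CCSD(T1) on fewer points, or a range-separated hybrid that passes the same pilot. A fifth of the budget stays reserved for reruns.

The student gets one script-generated CSV containing geometry ID, coordinate file, contact class, distance, method, interaction energy in kcal/mol and estimated uncertainty. Failed or suspect points go in a separate file, since anything in that table will get fitted.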